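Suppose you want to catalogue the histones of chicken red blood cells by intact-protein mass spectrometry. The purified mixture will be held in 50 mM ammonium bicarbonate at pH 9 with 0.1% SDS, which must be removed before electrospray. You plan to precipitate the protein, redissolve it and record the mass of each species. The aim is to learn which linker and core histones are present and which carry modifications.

Precipitate this sample with trichloroacetic acid (TCA). Acetone is the familiar choice, but when it is used on calf thymus histones in this kind of buffer, H1 becomes undetectable, H4 is favored, and satellite peaks appear at +98 Da spacings. A catalogue made that way could omit a linker histone and list modifications that the animal never made. The evidence for these effects is slim and unquantified, and whether chicken histones behave alike is unknown. TCA retains calf thymus H1, which makes it the better starting point.

1. Set aside some untreated sample for a gel.
2. Add 33 µL of 100% (w/v) TCA dropwise to 100 µL of sample, giving about 25%.
3. Leave the tube on ice for 30 minutes.
4. Spin at 10,000 g for 10 minutes at 4°C and remove the supernatant.
5. Rinse the pellet twice with 500 µL of ice-cold acetone, spinning at 16,000 g for 5 minutes at 4°C each time.
6. Air-dry the pellet, redissolve it and acquire spectra.

The cleanup is working if the pellet dissolves and any H1 in the starting material appears in spectra free of +98 Da satellites. TCA recovery favors H1, so the resulting ratios should not be reported as those of the cells. Chloroform/methanol/water precipitation and spin gel filtration are poor alternatives, because they lose much of some histones.

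To find out whether acetone suits your material, divide one H1-containing sample between acetone and TCA. Run the input, pellets and supernatants on a gel, and measure both redissolved pellets by intact mass spectrometry. If both preparations lose H1 or show satellites, examine their shared reagents and handling, including the acetone rinse. If neither does, acetone is acceptable. If only acetone fails, or if you do not run the check, build the catalogue from TCA pellets.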